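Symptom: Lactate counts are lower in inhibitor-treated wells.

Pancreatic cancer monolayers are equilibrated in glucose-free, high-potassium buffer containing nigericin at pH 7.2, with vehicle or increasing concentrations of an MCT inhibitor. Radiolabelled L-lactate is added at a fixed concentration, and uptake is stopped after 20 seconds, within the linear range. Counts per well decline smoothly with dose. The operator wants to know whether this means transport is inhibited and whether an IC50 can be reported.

The likely cause is ordinary transport inhibition, and the usual curve fit is appropriate.

Lactate measurements become hard to interpret when cells are making lactate and their output is used to judge whether export limits glycolysis. Lactate then builds up behind a partial block and can largely restore efflux, as in pancreatic lines. That outcome differs between laboratories and needs checking in each cell type: output may remain low in breast cancer and osteosarcoma lines, and lactate itself restrains glycolysis in mouse T cells. A slight drop in intracellular pH can also slow production and pass for an export limit.

Your assay buffer removes those causes. It supplies no glucose for lactate production, and nigericin with high potassium clamps intracellular pH. Initial uptake under an imposed gradient therefore reflects permeability. Proceed as follows.

1. Subtract the counter background and the counts from zero-time wells, which represent label left after washing.

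2. Convert counts to moles using the specific activity of the lactate solution.

3. Divide by uptake time and by the protein in each well to obtain a rate.

4. Express each rate as a fraction of the vehicle rate on the same plate.

5. Fit a four-parameter logistic curve against log inhibitor concentration. Let the lower plateau vary, since diffusion or an insensitive isoform may carry some lactate.

6. Confirm that the doses define both plateaus, and extend the range if they do not.

7. Repeat with independent cultures. Report the IC50 with its confidence interval, along with the lactate concentration, pH, temperature and preincubation time.

No further correction is needed. Describe the result as potency against lactate transport. If you later ask about glycolysis in glucose-fed cells, compare their sustained output with measured permeability while following intracellular pH.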